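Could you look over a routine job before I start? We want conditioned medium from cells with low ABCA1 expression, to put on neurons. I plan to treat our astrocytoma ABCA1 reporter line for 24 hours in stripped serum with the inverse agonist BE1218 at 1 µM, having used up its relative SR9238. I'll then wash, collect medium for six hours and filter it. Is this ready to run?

Not until one assumption is tested. You are letting one compound replace another because they share a description and a chemical family. Neither measures what the newcomer does in your cells. Near relatives can push the same receptor's output opposite ways, probably because small structural differences change which partner proteins it gathers.

Here the receptor is LXR, and the substitution is likely to reverse your treatment. SR9238 and GSK2033 lower this reporter under your conditions, but BE1218 partially activates it. Your "low ABCA1" medium could come from induced cells, and you would read the neurons' response backwards. The evidence is limited and conflicts with earlier reports, but the inverse agonist label clearly cannot settle the direction.

Before collecting anything, run concentration-response curves up to 1 µM for BE1218 and a fresh supply of SR9238, alongside vehicle and T0901317, in the same cells and medium. Express each response as 100 × (compound − vehicle)/(T0901317 maximum − vehicle), keeping the sign. SRC1 recruitment to LXRβ, measured by TR-FRET, would support an activating assignment, though the cells must tell you its size. Make your medium with a ligand that is negative at the working concentration, once you have confirmed that endogenous ABCA1 mRNA falls and the cells stay viable.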